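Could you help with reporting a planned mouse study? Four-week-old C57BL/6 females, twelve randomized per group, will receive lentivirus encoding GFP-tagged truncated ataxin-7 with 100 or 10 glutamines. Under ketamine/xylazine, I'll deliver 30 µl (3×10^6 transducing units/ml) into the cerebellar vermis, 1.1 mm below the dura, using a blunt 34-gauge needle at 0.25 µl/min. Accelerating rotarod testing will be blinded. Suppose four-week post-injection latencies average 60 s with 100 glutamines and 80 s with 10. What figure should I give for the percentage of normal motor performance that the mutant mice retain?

Dividing 60 s by 80 s gives 75%, but that is a percentage of normal only if the 10-glutamine mice perform like untouched animals. They too receive a needle, fluid, virus and an overexpressed protein, so the question is whether that treatment could appreciably impair them.

With a fine needle and a few microlitres, the effect at four weeks might be small. However, a mouse cerebellum is roughly 50 µl in volume, and you would be delivering 30 µl into it, over two hours of anaesthesia. Slow infusion will let some fluid escape, but pressure injury and tissue disruption remain real possibilities, in a region that rotarod performance directly depends on.

Both groups share the procedure, so the difference between them can still be attributed to the expanded repeat under these conditions. Any shared impairment, though, is invisible in that comparison. If untouched mice averaged 110 s, for example, the mutants would retain about 55%.

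Check that 30 µl is the intended volume, and reduce it to a few microlitres of more concentrated virus if possible. Add age-matched, uninjected females tested alongside the others, and a vehicle group if you want to separate the injection's effects from those of the vector and protein.

As designed, the study gives no figure for percentage of normal performance. Report that mutant latency was 75% of that in 10-glutamine vector-injected controls, with a confidence interval.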